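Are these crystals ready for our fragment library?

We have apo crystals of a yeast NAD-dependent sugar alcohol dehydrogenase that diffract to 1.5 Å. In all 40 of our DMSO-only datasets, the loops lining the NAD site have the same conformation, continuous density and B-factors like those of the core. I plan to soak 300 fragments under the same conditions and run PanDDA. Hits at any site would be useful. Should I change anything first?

Go ahead with the apo crystals. Growing them with saturating cofactor matters when its absence leaves nearby loops mobile, because PanDDA then flags differences between crystals that have nothing to do with ligands. Your resolution alone would not settle that question. However, you have seen those very loops ordered and consistent throughout your solvent controls, which is the reproducible background the analysis requires. Build a complete ground-state model from the controls, soak the library as planned and inspect the event maps normally. There is no reason to develop an NAD co-crystal here.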